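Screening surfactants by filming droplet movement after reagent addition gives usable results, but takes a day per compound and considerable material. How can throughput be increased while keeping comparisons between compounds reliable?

I would miniaturise the assay and film many wells at once, keeping your full method for the best hits.

1. Start with a 24-well plate under one camera, using about 0.5 mL per well and 2 µL droplets. Move to 12 wells if menisci pull droplets sideways.
2. Add reagent with a multichannel pipette, testing three concentrations in triplicate, with fresh tips and wells to prevent carryover.
3. Include vehicle and a reference surfactant on every plate, randomise positions, and keep solvent, depth and temperature constant.
4. Track droplets automatically, timing each well from its own addition, and express speed relative to the reference.

First check that five or six previously tested compounds, including weak ones, rank as before. If they don't, try larger wells.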